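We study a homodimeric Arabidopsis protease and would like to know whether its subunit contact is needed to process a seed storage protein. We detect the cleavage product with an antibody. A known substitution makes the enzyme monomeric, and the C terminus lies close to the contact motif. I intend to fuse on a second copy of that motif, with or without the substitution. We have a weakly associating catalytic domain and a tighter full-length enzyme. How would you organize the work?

The usual approach treats the substituted tail as inert, but it may inhibit as completely as the original. Your monomeric mutant has defects on both sides of the contact. The tail meets a healthy surface and is held against it, so even weak affinity can suffice. You could then mistake a specific block for fusion damage.

1. Attach the native motif with a flexible linker long enough to let it dock in its normal orientation.
2. Make a control with the same linker and the motif residues shuffled, displacing the main contacts. Regard the substituted tail as an optional weak competitor.
3. Blot reactions containing equal amounts of unfused, native-tail and shuffled-tail enzyme.
4. Repeat this for each enzyme form and buffer. The tighter full-length enzyme may bind a tail more strongly, since the tail imitates its partner.
5. Accept specificity when the native tail inhibits and the shuffle behaves like unfused enzyme. If the shuffle inhibits, test a second shuffle and a linker-only fusion.

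The precedent is one animal protease, so verify each control in your own system.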